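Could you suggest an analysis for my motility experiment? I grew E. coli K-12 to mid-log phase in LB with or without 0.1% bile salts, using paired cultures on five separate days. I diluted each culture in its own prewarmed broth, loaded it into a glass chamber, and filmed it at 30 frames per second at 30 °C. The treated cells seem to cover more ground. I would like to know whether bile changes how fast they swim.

The distance a bacterium travels depends on both the cell and the material around it. That causes trouble in soft agar, where bile salts can weaken the gel and widen a halo without any change in the cells. Your cells were filmed in broth, so there was no gel to soften. They also remained in their treatment medium throughout. You can go ahead with an ordinary tracking comparison.

1. Calibrate the images with a stage micrometer and confirm the frame interval, so that positions and times are in real units.
2. Track all recordings with the same settings, preferably with the treatment labels hidden. Inspect some tracks by eye to make sure the software is not jumping between neighbouring cells, and exclude recordings with obvious bulk flow.
3. Set one rule for distinguishing swimmers from cells that only jiggle, and treat cells stuck to the glass consistently. Calculate the motile fraction as the number of swimmers divided by the number of cells scored.
4. Calculate each swimmer's speed as path length divided by elapsed time, then take the mean for each culture. Keep this separate from the motile fraction, since a field can look busier simply because more cells are moving.
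5. Subtract the control mean from the bile mean for each day. These five differences are your replicates, because tracks from one culture are not independent tests of the treatment.
6. Report the mean difference with its 95% confidence interval. For five pairs, this is the mean ± 2.776 × s/√5, where s is the standard deviation of the differences. Show the paired motile fractions alongside it.

If the interval lies above zero, report that cells swam faster in 0.1% bile salts under these conditions. If it includes zero, use its limits to say how large a change remains plausible.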